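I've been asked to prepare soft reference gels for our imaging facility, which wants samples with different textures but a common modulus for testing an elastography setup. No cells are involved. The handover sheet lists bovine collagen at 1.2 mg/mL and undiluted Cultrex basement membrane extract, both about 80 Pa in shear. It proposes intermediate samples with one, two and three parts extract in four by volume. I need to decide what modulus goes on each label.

I can't copy 80 Pa onto all five. Each ingredient thins the other, and collagen at half concentration is about four to eight times softer. The extract could also disturb fibril junctions without being concentrated enough to make up the loss. I expect the quarter-extract sample to hold, and the half and three-quarter samples to sag below both ends.

I'll start with what is actually in the tubes. The blends contain 0.9, 0.6 and 0.3 mg/mL collagen, with extract at a quarter, half and three quarters of full strength.

Next I need to know what dilution alone would do. I'll measure a dilution series of each ingredient and fit log modulus against log concentration, giving slopes a for collagen and b for extract. For extract fraction f, my baseline in pascals is G′(f) = 80(1−f)^a + 80f^b. Using two for both slopes for now, I get 40 Pa halfway. That is an unvalidated estimate, and it may be too pessimistic at a quarter extract.

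The labels must come from measurements. I'll reserve one extract lot and run at least three gels per composition, each polymerised on the rheometer at 37 °C for 30 minutes and read at 1 Hz and 1% strain. Exceeding my baseline would hint at reinforcement, while falling short would hint at interference.

I'll also book confocal reflection time to compare fibril length and branching against collagen brought to the same concentrations with buffer. I shouldn't see fibrils in pure extract.

The basis for the expected curve is slim, and my materials could move the dip. Any softened sample would confound texture with stiffness, just as it would confound a cell assay. If that happens, I'll use a stronger stock to keep collagen at 1.2 mg/mL in every blend. Those gels might come out stiffer, so they go back on the rheometer before I label them.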